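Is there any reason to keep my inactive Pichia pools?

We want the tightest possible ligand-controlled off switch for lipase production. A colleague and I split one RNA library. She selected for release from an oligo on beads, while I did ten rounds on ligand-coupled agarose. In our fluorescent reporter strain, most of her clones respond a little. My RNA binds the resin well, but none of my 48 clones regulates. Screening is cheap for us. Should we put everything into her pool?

Keep yours, and give it most of the remaining plates once her hits start repeating. Forty-eight negatives say little about rare switches. For a 95% chance of seeing one, you need roughly three divided by its frequency, which means 750 colonies if one in 250 works.

Her method, Capture-SELEX, rewards a change of shape, so her typical clone should beat yours. But it also demands an exposed docking sequence. An aptamer that tucks that stretch into its fold gets rinsed away even if it would be your tightest switch. Your agarose imposes no such requirement.

Put your late rounds, say eight and ten, into the reporter's 5′ UTR, without mixing in her pool. Sort for cells that glow without ligand, then assay colonies individually. Correct each reading against a second, constitutive colour and take the ratio of minus-ligand to plus-ligand signal. Chase the highest ratios even when their sequences are scarce. Retransform those, check dose response and specificity, and try closing stems of different lengths and stabilities.

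You could still come up empty, since how often columns supply the winner is not established. Comparing your best clone with hers will settle it for this ligand.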